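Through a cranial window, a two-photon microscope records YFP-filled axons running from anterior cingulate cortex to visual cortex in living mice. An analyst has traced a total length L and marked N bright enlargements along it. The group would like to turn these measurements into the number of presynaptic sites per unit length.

Let B be the true number of presynaptic sites. YFP brightness follows volume, so only the fraction s lying in visible enlargements gets marked, giving sB detected sites.

Enlargements also form around mitochondria or as empty thickenings. If a fraction p are synaptic, the detected sites also number pN. Hence sB = pN, and

**B / L = pN / (sL).**

The obvious estimate, N / L, is correct only if p equals s, which nothing guarantees. Keeping only large enlargements does not ensure that they are synaptic, and it discards real sites.

To obtain the fractions, fix the imaged tissue, relocate the axons in volume electron microscopy using blood vessels, and inspect both enlargements and shafts. Propagate the uncertainty in p and s, and resample animals.

This check matters because laboratories disagree about p, and nobody has separated the effects of pathway and method. A value from fixed confocal material cannot be assumed to apply in vivo. If calibration is impossible, publish N / L as enlargement density, alongside a sensitivity range calculated from stated assumptions about both fractions.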